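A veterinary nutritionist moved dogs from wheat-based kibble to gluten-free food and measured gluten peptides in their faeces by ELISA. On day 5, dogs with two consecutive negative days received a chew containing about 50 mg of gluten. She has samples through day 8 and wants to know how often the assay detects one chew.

In people, gram quantities of gluten can resurface a week or more later, after negative days, at concentrations resembling a small fresh dose. These positives could therefore come from chew or kibble. If those sources independently give positives with probabilities p and c, observed positivity is q = p + (1 − p)c, so p = (q − c)/(1 − c).

Canine timing is uncertain, so measure c in dogs given no chew, with the same diet change, negative-day requirement and sampling. Meanwhile, mark the positives indeterminate, because this schedule cannot isolate the chew.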